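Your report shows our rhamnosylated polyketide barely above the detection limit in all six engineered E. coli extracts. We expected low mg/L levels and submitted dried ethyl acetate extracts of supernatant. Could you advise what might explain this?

The first thing I'd suspect is that the product never reached the ethyl acetate extract, although these data alone can't distinguish poor recovery from low production. Six similarly weak results suggest a shared cause, and I'd consider them in this order:

- The product may have stayed in the aqueous phase. Rhamnose adds polarity, and an acidic polyketide extracts especially poorly at neutral pH. Use C18 or polymeric solid-phase extraction with methanol elution, or n-butanol. For an acidic compound, adjust to about pH 4, avoiding strong acid, which can cleave the sugar.
- It may have stayed with the cells. Extract the pellet with methanol, along with any adsorbent resin used in the culture.
- It may have been lost during drying or redissolution, or be responding poorly in the analysis. Dry below 35 °C and dissolve in methanol before adding water. For LC-MS, the existing data should be searched for sodium, ammonium and formate adducts, as appropriate to the polarity, and for loss of rhamnose (146 Da).
- Production may really be low. Abundant aglycone at its own retention time would point to TDP-rhamnose supply or the transferase, whereas neither compound would point to the synthase or induction. An aglycone signal coeluting with the glycoside is probably in-source fragmentation.

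The quickest test is to skip the extraction for one promising strain. Mix 0.5 mL of fresh whole culture with 1.5 mL of methanol, vortex, sonicate and centrifuge, then send us the clear liquid cold. Low mg/L levels should normally be visible by LC-MS without concentration. Please include untreated supernatant, a methanol extract of the pellet, an empty-vector control and the spent aqueous layer if you kept it, together with the expected formula and original culture volumes.

If you have a standard or related glycoside, send that too. Spiking control broth before and after extraction, compared with clean solvent, separates extraction loss from ion suppression. If the spike reads well and whole culture is still nearly blank, turn to pathway expression.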